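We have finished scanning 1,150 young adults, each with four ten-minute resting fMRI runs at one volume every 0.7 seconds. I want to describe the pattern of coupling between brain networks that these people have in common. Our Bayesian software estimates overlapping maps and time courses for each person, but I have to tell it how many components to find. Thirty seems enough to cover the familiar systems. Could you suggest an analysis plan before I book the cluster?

Book time for three stochastic PROFUMO (sPROFUMO) runs, at 25, 100 and 150 modes. Thirty would cover the familiar systems, but a single time course often captures half or less of a system's variance. Blending its subcomponents is the likely source of false, inconsistent connections. The bigger models keep each system and overlay modes for its subcomponents, so a cohort like yours should show sparser coupling with much more in common. This benefit extends to short scans too.

1. Prepare the data to support extra modes. Apply roughly 5 mm FWHM smoothing, keep cortical and subcortical smoothness uniform, and leave out per-subject SVD reduction.
2. Verify what comes back before comparing anything. Classic PROFUMO can discard all but some 40 modes, and merely upgrading may not be enough. Count usable group and personal modes, excluding blanks and artefacts.
3. Inspect each personal map's correlation with its group map. Less than 0.1 points to noise, while more than 0.99 points to the prior taking over.
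4. Assign each reference mode one unique spatial partner per larger fit. Analyse these primary modes together with the leftover secondary ones, including cross-connections.
5. Obtain partial correlations using Tikhonov regularisation, initially 0.01. Convert them by z = atanh(r), then correlate the upper triangles for each pair of people.
6. Probe a coarse mode by using its map to weight the data. Reduce to five components with subject-level and then group-level PCA, concatenate, and run temporal ICA. Best matches in the bigger model support blending, although its extra candidates give it an advantage.
7. Redo this after removing the other coarse time courses by regression. Matches returning to the small model suggest that secondary modes reflect activity spanning systems.
8. Let cross-validated prediction of an otherwise unused trait decide the dimensionality.

How much agreement comes from the group prior remains uncertain. Re-estimate time courses and connectivity without it, and test whether two runs identify each person from their other two.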